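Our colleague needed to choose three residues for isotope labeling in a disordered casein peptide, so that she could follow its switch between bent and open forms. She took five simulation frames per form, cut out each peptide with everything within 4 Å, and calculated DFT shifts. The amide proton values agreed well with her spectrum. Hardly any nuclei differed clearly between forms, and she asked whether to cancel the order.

Canceling could mistake solvent noise for an uninformative peptide. Her cutouts each froze different waters, adding scatter that five frames cannot average away. She should recalculate in a continuum with those waters removed. Amide agreement will worsen, but any shared offset subtracts out.

She should then label residues whose nuclei show gaps exceeding 3.29 pooled standard deviations, searching all atom types because type is a poor guide. UCBShift-X offers a cheap second ranking, often separating states as well or better. Other groups report mixed results, so she should confirm that her scatter actually shrinks.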